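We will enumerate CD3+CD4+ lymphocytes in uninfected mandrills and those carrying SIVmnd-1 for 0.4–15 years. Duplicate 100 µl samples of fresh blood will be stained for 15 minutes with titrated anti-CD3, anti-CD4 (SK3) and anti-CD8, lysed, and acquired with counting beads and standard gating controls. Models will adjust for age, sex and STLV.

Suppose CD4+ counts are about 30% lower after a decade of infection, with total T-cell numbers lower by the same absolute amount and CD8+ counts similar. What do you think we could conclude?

The comparison assumes that a CD4 T cell is equally likely to be counted in infected and uninfected animals. The main reason it might not be is that surviving cells could lose surface CD4, as happens in some natural SIV hosts, or have the SK3 epitope masked. Such an error could differ with infection and would not cancel. However, those cells would remain CD3-positive. If an illustrative count fell from 1,000 to 700 per µl through relabelling, 300 cells would appear in the double-negative or CD8 gate, and total T cells would be unchanged. Here the total falls by the full amount and CD8 counts are steady, leaving essentially no increase in double negatives. Relabelling therefore cannot explain much of the deficit.

Cells could escape both counts if they also lost CD3, which many SIV Nef proteins down-regulate. That requires viral expression within the cell, however, and productively infected cells are ordinarily around a percent or less of circulating CD4 cells. This is far too few to explain a 30% fall.

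Bead calibration, lysis losses or responses to capture might also differ between groups. A volume or bead error would scale CD4 and CD8 counts together, and handling effects would be unlikely to remove so many CD4 cells while sparing CD8 cells in proportion to years of infection. The stable CD8 count argues against both, while age, sex and STLV are already modelled.

The result would support a real, selective reduction of about 30% in circulating CD4+ T cells associated with a decade of SIVmnd-1 infection. It would be consistent with gradual depletion, although blood counts compared across animals do not establish whether the cells died, were replaced more slowly or moved into tissues, nor whether the animals are immunodeficient.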